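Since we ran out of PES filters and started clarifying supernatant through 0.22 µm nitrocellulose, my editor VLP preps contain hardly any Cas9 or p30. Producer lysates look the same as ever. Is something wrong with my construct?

Your construct is almost certainly fine. Nitrocellulose binds protein and enveloped particles, and 0.22 µm pores add to the loss, which explains why Cas9 and p30 vanished together while lysates stayed normal.

Switch to 0.45 µm PES, cellulose acetate or low-binding PVDF. Until those arrive, spin at 500 g for five minutes, transfer the supernatant and spin again at 2,000 g for ten minutes. Work aseptically and leave a little liquid above each pellet to avoid carrying over producer cells.

To confirm, split one harvest, filter half through nitrocellulose and only spin the rest, then concentrate both and blot for p30 and Cas9. The spun half should look like your old preps. Remake the affected batches, since their particles stayed on the filter.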